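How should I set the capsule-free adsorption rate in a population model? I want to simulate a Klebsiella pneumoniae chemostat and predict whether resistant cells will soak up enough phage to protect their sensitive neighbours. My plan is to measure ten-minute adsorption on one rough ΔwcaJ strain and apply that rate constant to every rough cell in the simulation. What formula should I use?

Use k = −ln(P/P₀)/(Bt), where P is free phage, P₀ is the matched cell-free titre, B is cell density and t is time. But estimate it for at least two different capsule mutants, because that choice could reverse your prediction.

On the K7 host, rough mutants range from removing most GH-K3 in an hour to removing less than a tenth. The strongest binder, ΔwcaJ, retains large polysaccharide of uncertain identity, so its rate cannot safely be called capsule-free. Laboratories disagree in their results here, which is why you need values from your own strains.

Work at 37°C with 2 × 10⁹ CFU/ml and a phage-to-cell ratio of 0.01. Titre at 10 and 60 minutes to catch slow uptake and see whether one constant fits. Measure wild type before progeny appear.

Also compare purified polysaccharide from each binder with wild-type extract on an alcian-blue-stained 12% SDS-PAGE gel, looking for large material. If the mutants' rates differ substantially, give your model separate binding and nonbinding resistant classes.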